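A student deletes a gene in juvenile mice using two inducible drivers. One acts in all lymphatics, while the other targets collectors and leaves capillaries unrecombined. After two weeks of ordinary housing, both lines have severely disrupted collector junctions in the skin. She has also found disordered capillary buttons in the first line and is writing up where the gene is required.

Question 1. Can she assume that capillaries in the second line are normal?

No. Draining into damaged collectors can disorganize their buttons within this period, although they keep the gene.

Question 2. What should she examine next?

She should compare their button length, spacing and orientation with matching capillaries in tamoxifen-treated control littermates.

Question 3. If those buttons are also disordered, what does the first line prove about capillary cells?

It leaves their own need for the gene unresolved. Demonstrating that need requires capillary-restricted or sparse deletion while collectors remain healthy.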